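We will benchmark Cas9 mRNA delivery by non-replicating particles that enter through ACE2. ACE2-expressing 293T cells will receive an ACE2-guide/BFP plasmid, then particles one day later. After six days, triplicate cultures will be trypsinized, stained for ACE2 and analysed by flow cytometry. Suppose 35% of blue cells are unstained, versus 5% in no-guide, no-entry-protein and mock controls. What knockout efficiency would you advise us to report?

Report about 32% ACE2 knockout among BFP-positive cells, measured as loss of surface staining. The background correction is (35 − 5)/(100 − 5), or 31.6%. Give the raw 35% and 5% values alongside it, with the variation across triplicates.

The main alternative to consider is that cells lost staining without being edited, particularly because these particles enter through ACE2 and could pull it off the surface. However, the no-guide control undergoes the same entry and remains at 5%, matching the mock, and six days is ample time to replace internalized receptor. Trypsin can cleave ACE2, but every sample is harvested alike, and 95% of control cells still stain. The no-entry-protein control also shows that the guide plasmid does not suppress ACE2 without particle entry.

The extra loss therefore requires both the guide and entry-competent particles, which is what Cas9 editing predicts. Six days also allows existing protein to turn over, and gating on BFP restricts the count to cells that received the guide plasmid. This is a sound functional knockout benchmark for your delivery system.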